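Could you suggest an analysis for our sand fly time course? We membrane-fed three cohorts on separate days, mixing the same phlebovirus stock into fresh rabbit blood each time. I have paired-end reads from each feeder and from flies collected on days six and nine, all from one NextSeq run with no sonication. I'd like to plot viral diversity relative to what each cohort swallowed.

Validate those feeder baselines before plotting. Even without sonication, individual blood batches can carry spurious rare G>U calls, probably from guanine oxidation, making later diversity look depleted.

Match depths, then calculate all twelve genome-oriented substitution rates for feeders and flies. The X>Y rate is Y bases at consensus X sites divided by total depth there. If scattered G>U calls are enriched only in feeders, substitute an unaffected feeder or sequence the stock. Report diversity with and without G>U throughout.

The supporting evidence is sparse and comes from mosquitoes, so leave comparable spectra uncorrected.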